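"More partner bound after the deletion, so we deleted the wrong site." For the self-folding protein talin, that reading can be mistaken. Removing a real binding domain can raise binding, possibly by freeing other sites from concealment.

Similarly, some virus-infected mice die more often when one class of T cell is depleted than when both are. The mechanism is unknown, but both examples show that components can hold a system back, so losses don't simply add up.

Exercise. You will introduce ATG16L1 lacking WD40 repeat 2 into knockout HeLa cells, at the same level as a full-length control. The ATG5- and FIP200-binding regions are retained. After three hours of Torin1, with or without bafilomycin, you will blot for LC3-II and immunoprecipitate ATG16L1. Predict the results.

Solution. Only part of a cooperating unit is removed, and what persists in such cases can obstruct the rest. The six repeats are the counterpart of the remaining T cells, so listing intact binding sites will overestimate activity.

Expect LC3-II near knockout levels, even with bafilomycin, which only preserves what has been made. FIP200 binding may be undetectable, possibly because the broken propeller obstructs its site. Deleting the whole domain is less damaging, although it can delay induction by hours and suppress basal turnover, which one stimulated endpoint can miss.

Evidence from different laboratories conflicts, so test the prediction. Include knockout and whole-domain deletion lines, sample at 0, 1, 3, 6, 12 and 24 hours, and compare long-lived protein degradation between untreated cultures.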